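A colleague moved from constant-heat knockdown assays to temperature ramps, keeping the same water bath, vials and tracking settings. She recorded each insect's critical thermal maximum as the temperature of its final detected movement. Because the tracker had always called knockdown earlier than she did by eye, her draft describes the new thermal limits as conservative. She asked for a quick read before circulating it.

The word "conservative" should come out, because the error may have changed sign. Under constant heat, her threshold probably discarded the last feeble twitches. During a long ramp, that threshold may also admit bubbles, debris or flicker, and it takes only one such event after coma to postpone the endpoint. Overestimation is now the likelier bias. Support for this is limited and the mechanism is unconfirmed, so her own footage must settle it.

She should score a subset of ramp videos from every treatment by eye, subtract those values from the automated ones, and test whether the difference departs from zero or depends on treatment. Positive differences mean inflated limits. Multiplying a timing difference by the ramp rate converts it to degrees.

She should also send dead insects through the full ramp, reset the threshold from their signal, and review detections that come well after activity has collapsed. Until then, the draft should present the values as relative measures that may run high.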